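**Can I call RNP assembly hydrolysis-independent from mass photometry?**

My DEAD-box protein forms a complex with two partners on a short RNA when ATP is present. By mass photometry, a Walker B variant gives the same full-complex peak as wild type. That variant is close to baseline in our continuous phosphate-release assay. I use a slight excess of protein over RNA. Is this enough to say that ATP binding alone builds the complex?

**Best answer:** Not yet. Each protein only has to act once in your mixture. Your variant might split its ATP and stay clamped around ADP and phosphate, giving a full-sized complex with next to no free phosphate. Mass photometry cannot distinguish those contents from intact ATP.

The most useful thing you can do is look inside. Assemble the complex with alpha-labelled ATP, remove free nucleotide on a spin column, denature the sample and run it on a thin-layer plate. Calculate ADP/(ADP + ATP), correcting for ADP in your stock, and process wild type alongside. If the variant's complexes contain essentially only ATP, your interpretation is well supported. If they contain ADP, splitting has occurred, although it could have followed assembly.

Next, start from separate components and compare the fraction assembled after an hour in buffer, 1 mM ATP and 1 mM AMP-PNP for both proteins. A full-complex peak with the analogue favours binding alone. Its absence is hard to interpret, since analogues are imperfect substitutes.

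Your current data support assembly without repeated turnover and leave a single hydrolysis event possible.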